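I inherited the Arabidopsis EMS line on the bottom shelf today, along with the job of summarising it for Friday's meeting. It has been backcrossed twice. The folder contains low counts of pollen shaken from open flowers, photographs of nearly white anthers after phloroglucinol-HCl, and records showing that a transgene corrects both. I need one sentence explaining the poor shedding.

These counts cover only grains that came out. I cannot write even "probably fails to open," because anthers lacking this coniferaldehyde stain can still show lignin autofluorescence and open punctually, with aborted pollen inside. The transgene might fix two unrelated effects.

I will section stages 11 to 13, Alexander-stain intact anthers and compare autofluorescence, using three mutant and three wild-type plants. Pollen held in shut or late anthers means defective dehiscence. Green, collapsed grains with normal opening mean abortion. Until I have looked, my sentence says the cause is undetermined.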